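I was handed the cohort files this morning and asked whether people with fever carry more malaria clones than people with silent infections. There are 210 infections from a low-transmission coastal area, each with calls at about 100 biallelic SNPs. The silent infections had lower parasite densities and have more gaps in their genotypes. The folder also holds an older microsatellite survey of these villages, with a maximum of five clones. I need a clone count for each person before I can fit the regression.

THE REAL McCOIL's categorical method will give me counts, but I have to think about maxCOI. My instinct is to make it roomy. Yet at low transmission, a roomy cap lets some single-clone samples receive huge estimates despite having no heterozygous calls. Those with many gaps or minor alleles are most exposed. My gaps are concentrated in the silent infections, so I could manufacture an association with symptoms.

I will take five as the cap, since it has independent local support, and start M0 at two. Beside each estimate I will list the missing, heterozygous and homozygous minor-allele fractions, so that large counts with hardly any mixed loci stand out.

Could five be too low? It could, and the case for tight caps rests on simulations where the right maximum was known. I will refit at 10 and 20, vary M0, and repeat the regression each time. If richly heterozygous samples move above five, I should loosen the cap. If homozygous ones leap upward, that is an artifact, and I should not believe an association that depends on them.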